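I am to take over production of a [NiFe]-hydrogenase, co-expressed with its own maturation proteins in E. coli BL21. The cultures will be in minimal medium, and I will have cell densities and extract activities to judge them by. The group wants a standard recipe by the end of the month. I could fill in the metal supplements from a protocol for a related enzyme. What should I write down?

I should run 0, 1, 25, 100 and 500 µM NiCl2 in triplicate before writing down any nickel figure. I'll use our strain, medium and induction, and record final optical density and extract specific activity for every culture.

Copying would be quicker, but labs get different results, so my answer would depend on whose protocol I picked up. The Cupriavidus necator soluble enzyme in M9 autoinduction needs just 1 µM, and 25–100 µM is useless or harmful to its activity. That organism's regulatory enzyme, induced with IPTG, improves up to 100 µM, though with little replication and no comparison against 1 µM. Nobody knows why they differ, so I can't reason out which ours will resemble. I need the 1 µM flasks in particular, because jumping from zero to 25 could skip the peak.

If everything reads low, I'll check induction, iron, harvest and lysis, and try the permease HoxN1 with a new series. Otherwise, a peak or plateau at 1 µM settles the recipe there. A continued rise means I take the smallest dose that gives full activity and acceptable growth.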